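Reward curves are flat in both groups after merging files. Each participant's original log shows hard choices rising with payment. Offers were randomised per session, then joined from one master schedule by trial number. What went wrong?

The join almost certainly attached the wrong rewards to the choices. Because offers were randomised per session, trial 12 meant different payments for different people, but the master schedule gave everyone the same one. That effectively shuffles the reward labels, so every level drifts towards the overall rate of hard choices and both curves flatten. Your original logs are intact, so nothing needs recollecting.

To confirm it, put one participant's logged rewards beside their merged rewards. With equally frequent levels, they should agree only at about chance, such as a third of trials for three levels.

Then rebuild the dataset:

1. Stack the original logs, taking reward and choice from the same row and adding participant, session and source filename.
2. Take every other randomised variable, such as effort level or button side, from the logs too, since anything from the master schedule is suspect.
3. Join group and demographics by participant ID. If any trial information lives in separate session files, join it by participant, session and trial number, adding block if numbering restarts.
4. Make the script stop on duplicate keys, unmatched rows or a changed row count. In pandas, validate="many_to_one" helps with the demographics join.
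5. Check that each person's proportion of hard choices at each reward exactly matches their original log. Row counts alone would not have caught this error.

If the logged and merged rewards turn out to agree, check whether the choice column was sorted separately or recoded inconsistently, for example by treating left and right as easy and hard despite counterbalancing. Rebuilding from the logs one step at a time will show where the slope disappears.

Rerun everything derived from the faulty file, including exclusions and model fits. The rising curves should return, and only then will the group comparison be meaningful.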